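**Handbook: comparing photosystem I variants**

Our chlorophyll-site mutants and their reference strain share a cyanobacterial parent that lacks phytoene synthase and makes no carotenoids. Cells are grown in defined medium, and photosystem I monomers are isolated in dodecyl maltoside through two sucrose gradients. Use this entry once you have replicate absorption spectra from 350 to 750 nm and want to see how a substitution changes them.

1. Proceed with the existing spectra. An additional gradient helps when unequal amounts of loose carotenoid could imitate a mutation effect at 350–520 nm, but these cells have none to carry over.
2. Correct each baseline, divide by the area over 550–750 nm, and multiply by the chlorophyll count per monomer. This removes concentration differences.
3. Subtract the reference from the mutant directly, since both now represent equal amounts of complex.
4. Interpret features that exceed the scatter among reference preparations, because smaller ones may reflect ordinary variation.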